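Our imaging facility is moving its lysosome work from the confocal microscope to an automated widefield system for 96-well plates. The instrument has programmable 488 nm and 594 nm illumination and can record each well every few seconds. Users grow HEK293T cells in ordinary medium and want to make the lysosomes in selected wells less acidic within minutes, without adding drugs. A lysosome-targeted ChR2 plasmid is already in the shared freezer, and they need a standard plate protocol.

1. Transfect with mCherry-tagged lysosomal NpHR3.0, a chloride pump, and lysosomal pHluorin. Leave the ChR2 in the freezer. Although it conducts protons, it acidifies these lysosomes while V-ATPase is active and alkalinises them only when that pump is blocked. Changing instruments does not alter this.
2. Include wells expressing only the tag and reporter, and illuminate them identically, to reveal effects of light alone.
3. Record a baseline with dim 488 nm light, because each well needs its own reference.
4. Stimulate at 594 nm while imaging. Use the lowest power that gives a clear response while controls stay flat, since confocal settings will not transfer directly.
5. Plot F/F0, the background-subtracted fluorescence divided by its prestimulation value, to allow for differing expression. Expect brightening over one to three minutes as pH rises.
6. Calibrate before quoting pH units, because the signal is relative.
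7. Recheck the direction in any other cell line, because the evidence comes from HEK293T alone. If it surprises you, repeat with bafilomycin A1; a reversal implicates V-ATPase.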